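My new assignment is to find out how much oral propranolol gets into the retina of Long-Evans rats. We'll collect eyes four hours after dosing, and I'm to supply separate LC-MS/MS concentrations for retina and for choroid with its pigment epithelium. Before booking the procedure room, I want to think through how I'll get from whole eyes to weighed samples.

Normally I'd peel the retina out fresh, but that seems to bring extra pigment along, and melanin-bound propranolol would count as retinal drug. Ninety minutes in 10% neutral buffered formalin will give me practically clean retina.

The soak can lower readings, so I need its effect for this drug and strain. Three dosed rats will each supply one fixed and one fresh eye. I'll compare their intact posterior segments by weight and drug amount, and test the formalin too. Then I'll fix the rest and hand over retinal estimates with that bias stated.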